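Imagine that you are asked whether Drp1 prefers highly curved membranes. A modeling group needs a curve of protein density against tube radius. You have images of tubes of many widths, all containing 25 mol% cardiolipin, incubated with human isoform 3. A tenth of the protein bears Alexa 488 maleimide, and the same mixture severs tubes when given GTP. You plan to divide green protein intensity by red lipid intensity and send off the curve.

Whose curvature preference would you be sending? It belongs to the labeled tenth, whereas the severing may belong entirely to the other nine tenths. Routine cysteine labeling with Alexa 488 maleimide removes virtually all lipid-stimulated GTPase activity and can disrupt binding, the very thing you are plotting.

So establish what the fluorescent protein does unaided. Give it ten minutes on tubes, wash, and demand retained fluorescence. Then measure phosphate release with malachite green, using 1 µM probe and 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. If the stimulated rate over the basal rate is about one, abandon that probe. Run wild type too, and compare absolute rates.

You will probably need fresh images. You could use BODIPY-FL iodoacetamide, which can spare stimulation, provided you check for aggregation. You could also use C-terminal mEGFP, mixed one to one with unlabeled Drp1. Remember that GFP at either end can cost over half the activity, and laboratories differ on the better end. Put your own preparation through both tests before building the curve.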